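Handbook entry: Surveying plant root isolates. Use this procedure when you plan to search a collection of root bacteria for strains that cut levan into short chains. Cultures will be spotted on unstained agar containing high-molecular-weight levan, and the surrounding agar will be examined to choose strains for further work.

1. Record turbid and clear zones, because clearing alone can miss activity. E. coli expressing the endo-levanase BT1760 can produce just a turbid halo.
2. Check that this carries over to your isolates by using levan-free plates, active and heat-inactivated enzyme, and a negative strain (empty vector for clones).
3. Run melted zone, distant and control plugs on thin-layer chromatography, because an oligosaccharide ladder unique to the zone indicates endo-cleavage.
4. Accept turbidity only when it requires levan and active enzyme and accompanies oligosaccharides. Otherwise, select strains by chromatography.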